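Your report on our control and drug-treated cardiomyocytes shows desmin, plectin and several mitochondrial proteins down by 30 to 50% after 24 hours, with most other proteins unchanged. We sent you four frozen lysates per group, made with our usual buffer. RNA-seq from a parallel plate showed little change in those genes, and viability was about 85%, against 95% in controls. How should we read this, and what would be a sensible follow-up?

I would suspect altered extraction before true loss. Desmin and plectin dissolve poorly in mild buffers, including RIPA, and mitochondria associate with them, so drug-induced reorganisation could send all three into the pellet if you cleared your lysates. Calpain cleavage or mitophagy would also fit unchanged RNA, while the modest cell death alone probably would not.

1. Send us your buffer recipe and spin conditions, and keep any pellets.
2. Repeat the treatment, lysing parallel wells in your buffer and in hot 4% SDS. Blot equal cell equivalents of supernatant, pellet and SDS total for desmin and an affected mitochondrial protein.
3. If totals match, solubility changed, so immunostain for desmin aggregates and send SDS lysates.
4. If totals fall, check for desmin fragments, test a calpain inhibitor and measure mitochondrial DNA, also sampling at six hours.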